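Can every cell in a sample pass an identity test while many are the wrong type? A surface-marker rule that isolates glial progenitors from spinal cord yields mostly neurons in embryonic rat dorsal forebrain. Sorting more strictly does nothing, because those neurons really do have the chosen profile.

In mouse midbrain, the fluorescent reporter Pitx3-eGFP marks dopamine neurons together with others that largely lack the dopamine-making equipment. A uniformly green sample therefore gives a mixed RNA profile. Both tests recognise a property that more than one population possesses.

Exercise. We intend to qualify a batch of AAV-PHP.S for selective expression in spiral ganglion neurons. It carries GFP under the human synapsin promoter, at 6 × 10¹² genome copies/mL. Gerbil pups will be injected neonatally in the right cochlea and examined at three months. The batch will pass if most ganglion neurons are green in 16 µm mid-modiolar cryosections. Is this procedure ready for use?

Solution. The criterion asks whether the target is marked, but never what else is. Wherever a marker is shared, such a test approves a mixture. Promoter activity corresponds to the surface profile or the green reporter, and inner hair cells to the unwanted neurons. An unselective batch would pass. As in the sorts, independent identification is needed, but geometry matters here too, because thin sections catch only a few hair cells per turn.

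The synapsin promoter does not keep this vector's expression within neurons, and most inner hair cells should be expected to express GFP. Fix for one hour in 3.7% formaldehyde and decalcify for seven days in 0.12 M EDTA. Cut 220 µm sections perpendicular to the modiolus, choosing those with a hair cell row and its neurons. Stain for GFP, calretinin and parvalbumin. Record total and positive hair cells per 100 µm of row, and neurons per ganglion volume.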